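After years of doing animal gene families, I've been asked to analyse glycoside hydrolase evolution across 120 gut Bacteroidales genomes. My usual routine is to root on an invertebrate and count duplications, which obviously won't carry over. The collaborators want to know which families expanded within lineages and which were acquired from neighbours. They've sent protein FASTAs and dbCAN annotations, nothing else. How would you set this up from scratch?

I'd use duplication, transfer and loss reconciliation in AleRax, which takes unrooted gene trees and so needs no family outgroups.

Build a species tree from single-copy core proteins, rooted with a few Flavobacteriales. Extract the catalytic domains using dbCAN coordinates, and split large families such as GH13 and GH43 into subfamilies. Align with MAFFT, run IQ-TREE with 1,000 ultrafast bootstraps, and give AleRax the saved bootstrap trees. Summarise duplications and incoming transfers per branch, treating frequencies below about 0.5 as tentative.

Search suspected imports against wider databases, since donors may be unsampled. Transfers between close relatives can also resemble duplications.

Ask now for assemblies and GFF files. They let you check completeness and whether whole polysaccharide utilisation loci moved together, which is your best corroboration.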